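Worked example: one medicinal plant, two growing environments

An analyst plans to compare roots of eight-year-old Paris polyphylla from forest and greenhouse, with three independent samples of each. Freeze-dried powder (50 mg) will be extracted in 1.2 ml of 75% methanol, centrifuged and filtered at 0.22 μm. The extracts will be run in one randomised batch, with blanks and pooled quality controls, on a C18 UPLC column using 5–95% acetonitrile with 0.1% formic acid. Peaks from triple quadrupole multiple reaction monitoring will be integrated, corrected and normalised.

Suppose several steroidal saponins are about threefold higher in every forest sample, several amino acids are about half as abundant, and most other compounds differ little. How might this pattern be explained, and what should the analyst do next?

Let's start with what could move these peaks without a change in the plant. We have equal dry masses, identical extraction and one randomised batch, so water content and drift are poor explanations. Normalisation could push amino acids down if abundant saponins inflated the total signal, but then most other compounds would fall too. They barely change, so we can set that aside.

Next we consider ion suppression. Amino acids elute early on C18, alongside salts and sugars that may differ between environments. To explain a halving, suppression would have to differ twofold between extracts of the same tissue, and we would expect neighbouring early peaks to fall together. A change confined to several amino acids makes this less likely, and it would not explain a threefold rise in well-retained saponins.

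That leaves a biological difference as our best reading. Forest plants may invest more in defensive saponins in response to microbes, herbivores, light or water conditions, while richer nitrogen supply in the greenhouse may enlarge free amino acid pools. Steroidal saponins arise from acetyl-CoA through the sterol pathway, so the opposing changes do not imply direct conversion of amino acids into saponins. We are also measuring concentrations, which tell us neither synthesis rates nor yield per plant.

We would report that these forest roots are richer in several saponins and poorer in several amino acids, consistent with an environmental shift in defence metabolism and nitrogen status. Next, the analyst should confirm identities and amounts with authentic standards, including the relevant polyphyllins, using spike recovery and labelled amino acid standards. Measuring soil and tissue nitrogen, biomass and sterol pathway gene expression would narrow the explanation. Growing matched planting stock under varied nitrogen, shade or forest soil inoculum would then test which factor causes it.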